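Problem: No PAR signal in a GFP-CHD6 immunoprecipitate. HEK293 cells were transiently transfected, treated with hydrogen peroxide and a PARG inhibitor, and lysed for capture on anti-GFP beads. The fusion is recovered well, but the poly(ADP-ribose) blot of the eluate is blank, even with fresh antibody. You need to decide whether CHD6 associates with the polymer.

Excess CHD6 strongly suppresses peroxide-induced PAR, so there may be almost nothing to co-precipitate. Inhibiting PARG only protects polymer that has already formed.

First blot total PAR from GFP-CHD6 and GFP-only cells given 5 µM PARG inhibitor, with and without 1 mM peroxide, for one hour. If the fusion blocks induction, incubate extracts of unstressed cells with biotin-PAR on streptavidin beads, wash, and blot for GFP. Association means capture on PAR beads but not biotin-only beads, with GFP alone on neither. Interpret a negative only if a known binder, such as GFP-CHD4, is captured.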